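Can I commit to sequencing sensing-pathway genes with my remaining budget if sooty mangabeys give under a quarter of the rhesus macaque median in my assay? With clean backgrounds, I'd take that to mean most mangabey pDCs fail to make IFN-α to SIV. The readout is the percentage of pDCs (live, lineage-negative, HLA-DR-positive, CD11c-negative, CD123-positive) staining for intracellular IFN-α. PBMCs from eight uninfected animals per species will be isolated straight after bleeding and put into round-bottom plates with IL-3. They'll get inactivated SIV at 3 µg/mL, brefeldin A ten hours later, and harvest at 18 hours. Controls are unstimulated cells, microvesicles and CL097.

Your pDCs start in good condition: immediate isolation limits losses, IL-3 supports survival, and round-bottom wells keep the cells in contact. Uninfected donors remove the worry that chronic infection has depleted or exhausted them, and the unstimulated and microvesicle wells cover responses to things other than virus.

Once a cell senses SIV and makes IFN-α, though, the protein leaves. For the first ten hours it goes into the medium, which you never measure. Only what is made or still inside the cell when brefeldin A arrives can be stained. Primate pDCs can respond within a few hours and then wind down, so a cell that secreted heavily at six hours and stopped by nine would look just like one that never responded. If mangabeys have a shorter burst than macaques, you could get your fourfold gap with equally many responders in both species. I don't know that their timing differs, but faster shutdown is plausible in a host that avoids chronic immune activation, and it would point you towards different genes.

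Clean backgrounds cannot exclude this, and eight animals per species would simply reproduce it. Nor does CL097 settle it. A good signal would show that the antibody recognises mangabey IFN-α, but a small agonist has its own kinetics, and its response may also be largely over by ten hours. Moving brefeldin to the very start is no cure, since it can disturb the trafficking needed to sense the virus.

So I would not commit the budget on that threshold alone. In both species, add parallel wells with brefeldin from about two to six hours and from six to ten, harvesting at the end of each window. Also save supernatant from your existing wells just before blocking, and measure IFN-α with an assay that recognises both species. If mangabeys stay low in every window and in secreted IFN-α per pDC, with CL097 working in at least one window, go ahead and sequence. If they approach macaques early or in the medium, hold the money, because failed sensing would no longer be the supported reading.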